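Paired Cas9 nicks are used to increase the number of repeats in a yeast gene array. One DNA strand is cut on each flank. Choosing the strongest guide for both flanks can give fewer new copies than weakening one, possibly because coincident breaks prevent useful repair.

Bacterial mating is used to deliver editing plasmids. A large donor excess can yield fewer edited cells, because standard vectors lack the gene that limits repeat mating, and overwhelmed recipients die. By different routes, both methods can do worse at their most forceful setting.

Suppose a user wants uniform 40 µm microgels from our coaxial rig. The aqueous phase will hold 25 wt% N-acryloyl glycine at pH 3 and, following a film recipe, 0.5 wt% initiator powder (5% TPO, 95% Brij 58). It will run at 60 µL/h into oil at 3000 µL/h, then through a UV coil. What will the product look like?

The loading has been adopted with no milder comparison, so it may lie where added drive does more harm than good. Powder takes the place of nick strength or donor number, and correctly sized beads are the yield. Expect cured but undersized, highly variable particles. The probable reason is jetting, as the Brij surfactant lowers interfacial tension. Films cannot reveal this.

Mating can be protected with an added gene, but here the remedy is to cut the dose. Even 0.1 wt% can destroy uniformity, whereas 0.001 wt% cures concentrated monomer given enough time.

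1. Keep the monomer at 25 wt%.
2. Screen powder downward in tenfold steps by photorheology and take the lowest reliable loading. Without a screen, use 0.001 wt%.
3. Provide about 20 minutes of UV, which needs just over 1 mL of illuminated tubing at these flows.
4. Size about 100 particles, seeking a coefficient of variation below 10%.
5. Check conversion by FTIR, and extend exposure before adding powder.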